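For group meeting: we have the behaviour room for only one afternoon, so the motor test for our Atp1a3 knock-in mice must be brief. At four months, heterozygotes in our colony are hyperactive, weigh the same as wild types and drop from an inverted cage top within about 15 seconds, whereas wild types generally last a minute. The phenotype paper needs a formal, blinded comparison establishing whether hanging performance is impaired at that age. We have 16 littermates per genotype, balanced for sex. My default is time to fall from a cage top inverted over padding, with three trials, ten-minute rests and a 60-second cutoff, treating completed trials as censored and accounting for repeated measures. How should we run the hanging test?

I need this to fit one afternoon. Thirty-two mice with three trials each make 96 trials, or at most 96 minutes of hanging, and nearer an hour if heterozygotes drop at about 15 seconds. Allowing a minute per trial for handling and cleaning brings that to roughly three hours, with mice rotated in small groups so that the rests overlap.

What could end a trial besides a failing grip? Heavier mice fall sooner, but the weights match. Hyperactive mice may move around more, lose their footing or let go, so a short latency needn't mean weak muscles. That would matter if the paper claimed weakness. The question is whether hanging performance is impaired, though, and failing to stay on is that outcome whether strength, coordination or restlessness lies behind it. A grip meter would answer a different question. A mouse could also climb round onto the upper face, where it would accumulate time without hanging, so the edge needs blocking.

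Then the time becomes a data point. Most wild types will reach the cutoff, which hides their true endurance, but I expect about 15 seconds against 60 or more, and a longer cutoff would add little to that contrast. Censoring handles the completed trials properly. Fatigue or learning could shift later trials, but both genotypes get the same schedule, and the repeated-measures analysis keeps the mouse as the unit. Sixteen per genotype should be ample even if the informal observations somewhat overstate the gap.

Hyperactivity might hint at genotype to a blinded scorer. Still, a fall is an unambiguous event, and a second of stopwatch bias can't produce a 45-second difference.

I'll run the test as planned, blinded and over padding, with three trials, ten-minute rests and censoring at 60 seconds. I'll tape off the rim so that the mice stay underneath, and report the result as hanging performance.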